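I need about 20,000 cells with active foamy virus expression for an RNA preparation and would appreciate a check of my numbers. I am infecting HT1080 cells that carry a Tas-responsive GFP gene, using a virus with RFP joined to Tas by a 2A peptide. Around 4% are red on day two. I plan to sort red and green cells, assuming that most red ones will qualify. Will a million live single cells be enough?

Yes, that should be enough with ordinary sort recovery. Your assumption would be risky if RFP had a separate constitutive promoter, because silent or defective genomes could then make cells red without Tas. Your RFP is translated together with Tas, so red cells are already the active ones, and the great majority should be green. You need no extra allowance for inactive infections.

A million cells at 4% gives 40,000 red cells. If you budget for 80% passing the green gate and 70% recovery, you will collect about 22,000. Those percentages are planning allowances, so ask your facility about its usual yield and bring spare cells if 20,000 is a firm minimum.

Set gates with uninfected and single-color controls, and exclude dead cells and doublets. Run a small portion first to confirm the double-positive rate, then sort as planned. Check purity on a separate aliquot and lyse the collected cells promptly. Describe the sample as cells with active viral expression, which is exactly the population you wanted.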